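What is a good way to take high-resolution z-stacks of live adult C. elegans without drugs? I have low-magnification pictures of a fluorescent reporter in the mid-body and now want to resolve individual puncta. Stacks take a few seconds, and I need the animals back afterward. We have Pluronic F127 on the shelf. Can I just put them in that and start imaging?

You will also need to flatten them substantially. Adults crawl through 30% F127 at roughly 120 µm per five seconds. A gentle squeeze with 40 µm spacers leaves around 24 µm, which still ruins images of puncta. With 30 µm spacers, glass friction and gel together reduce that to 1–2 µm.

Aim for 1 − (spacer diameter / worm diameter) of about 0.5–0.6. For adults 60–80 µm wide, stir 30 µm polystyrene beads into cold 30% w/v F127. Don't drop to 15 µm, or they will burst. Put the worms in 10 µL of buffer, apply the mixture around them and to a coverslip, and press down to one bead layer within two minutes. Let it set at room temperature.

Adults generally recover well from ten minutes of this. Wash them out with buffer and compare them with worms you never mounted. Experience differs among labs, so measure landmark movement over your stack duration in several animals. The nose stays mobile, but your mid-body target should be fine.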